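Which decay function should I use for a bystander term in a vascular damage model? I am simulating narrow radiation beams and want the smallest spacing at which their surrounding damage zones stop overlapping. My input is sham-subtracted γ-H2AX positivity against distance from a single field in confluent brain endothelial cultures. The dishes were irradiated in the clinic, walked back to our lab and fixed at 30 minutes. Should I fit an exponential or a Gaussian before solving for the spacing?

Check the input before choosing either, because the walk may have lowered the tail that determines your spacing. It is natural to think that agitation extends the signal's range and makes your estimate conservative. Yet cells appear to regenerate the signal, so the diffusion length √(2Dt) is no upper bound, and agitation probably dilutes the messengers that keep it going. You could end up placing the beams too close together. Sham subtraction does not help, as unirradiated dishes have none of this signal to dilute.

Get new profiles from dishes held warm and motionless, in unchanged medium, from exposure to fixation. Include walked dishes fixed at the same time, and shams for both. In each bin, compute 100 × positive / total minus the matching sham percentage. The stationary-minus-walked difference over a predefined band measures the bias.

Then fit the absolute stationary profile, choose the function from its residuals, and solve for spacing. Include later times, since damage can peak hours afterwards. Do not simply rescale the old curve, because the sparse evidence supports only a direction of bias. If you cannot repeat the work, report the spacing as probably too small.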